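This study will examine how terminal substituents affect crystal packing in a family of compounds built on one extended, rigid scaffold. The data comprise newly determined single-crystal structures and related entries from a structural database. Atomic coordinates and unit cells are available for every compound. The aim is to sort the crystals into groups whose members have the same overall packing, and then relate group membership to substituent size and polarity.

The scaffold's elongated shape means that a default 15-molecule Mercury cluster may never leave one double layer, so crystals with different stacking could be grouped together. XPac alone is also insufficient, because its 3-D constructs can consist of alternate molecules. Each pair must therefore meet two criteria.

First, XPac analysis of corresponding scaffold atoms, initially at default tolerances, must yield a 3-D construct that is seen on inspection to omit no molecules.

Second, Mercury's Crystal Packing Similarity must match an entire 30-molecule cluster, with molecular differences allowed and starting tolerances of 20% and 20°. Where computation is limiting, no fewer than 20 will be used. Any cluster still confined to a double layer will be expanded.

Only pairs satisfying both criteria will be classed as isostructural. Partial matches will be described by their common layer or subset, without assuming that different pairs share the same one. Match counts will accompany every RMSD and dissimilarity index, since both ignore unmatched molecules. How often either test misleads is not established, so disagreements within this series will be logged.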